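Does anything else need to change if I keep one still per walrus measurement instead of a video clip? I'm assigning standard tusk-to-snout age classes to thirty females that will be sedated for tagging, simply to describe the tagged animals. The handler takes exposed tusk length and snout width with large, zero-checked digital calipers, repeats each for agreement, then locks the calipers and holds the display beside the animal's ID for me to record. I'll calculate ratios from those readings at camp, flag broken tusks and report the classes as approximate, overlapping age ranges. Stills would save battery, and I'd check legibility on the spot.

By the time you raise the camera, the measurement is already a number on a locked display, so what matters is whether anything between the walrus and the picture could alter it in a way that only video would reveal.

The caliper jaws can compress the fleshy snout or push back the lip, and sedation may relax the tissue around the tusk base. Either could nudge a ratio, but both would happen whichever way you recorded it. The handler's repeat catches inconsistent placement, and small remaining shifts matter little when you are describing animals with approximate, overlapping age ranges. A broken tusk could make a female seem much younger, but you are flagging those.

Cold and salt spray can upset digital calipers, although the zero check and repeated reading should expose erratic behaviour. Lifting them away from the animal could slide the jaws, except that they are locked first. A clip of the display would therefore give you many frames of the same digits.

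The display window can reflect the sky or fog over, and here video does offer something, since one frame may be readable when another isn't. Checking legibility on the spot gives you the same protection, because you can retake the picture while the reading is still there. Camera angle and lens distortion would matter if you were measuring the tusks from the image, but they cannot change a displayed number. Having the ID in the same frame ties each reading to its animal, so you aren't relying on a soundtrack or on memory to identify her at camp.

As for the walrus herself, taking a still adds no contact and should not lengthen her time under sedation. It also draws less on a battery that the cold may already be weakening, which improves your chance of recording all thirty animals.

I can't see anything your age classes depend on that the clips would preserve and the photographs would lose. Go ahead with one still per measurement, and keep the rest as planned.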